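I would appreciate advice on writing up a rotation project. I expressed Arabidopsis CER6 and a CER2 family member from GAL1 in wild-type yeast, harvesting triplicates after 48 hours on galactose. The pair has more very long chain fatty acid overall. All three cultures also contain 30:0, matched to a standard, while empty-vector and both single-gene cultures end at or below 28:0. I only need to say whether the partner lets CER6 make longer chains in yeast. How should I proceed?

The 30:0 peak that appears only with both genes answers your question. Galactose induction becomes a concern when amounts rise but the longest chain stays the same, because extension may then be hidden, and a repeat with the GPD promoter on glucose for 72 hours is warranted. Your cultures already made the longer product, so keep your constructs and write it up normally. Plot each chain length for all four strains, state the host and induction conditions, and conclude that the partner enables extension to at least 30 carbons in yeast.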